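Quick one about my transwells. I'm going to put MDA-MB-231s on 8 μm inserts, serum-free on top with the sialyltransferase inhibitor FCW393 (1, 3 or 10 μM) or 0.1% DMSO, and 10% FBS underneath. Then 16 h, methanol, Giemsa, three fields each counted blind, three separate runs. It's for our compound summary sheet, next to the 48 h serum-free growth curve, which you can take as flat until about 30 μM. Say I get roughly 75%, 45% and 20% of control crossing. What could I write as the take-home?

Fewer cells underneath could mean fewer living cells on top, since toxicity would not cancel against the DMSO control. To explain these counts, however, FCW393 would have to eliminate roughly half the cells at 3 μM and four-fifths at 10 μM within 16 hours. The growth curve is flat at those doses over three times as long. It was also run without serum, so albumin binding cannot have hidden toxicity that would emerge in the upper chamber. Killing is therefore an unlikely explanation.

The remaining difference is the serum below, which lets cells divide after crossing and may bind some compound. Even a complete block of that division could not produce a fivefold gap in 16 hours, which is less than one doubling for this line. Binding would, if anything, make the compound look slightly weaker.

The summary sheet could read: "FCW393 inhibited serum-directed transwell migration of MDA-MB-231 cells in a concentration-dependent manner, by about 25%, 55% and 80% at 1, 3 and 10 μM (16 h; IC50 roughly 2.5 μM, estimated from three concentrations). Half-maximal inhibition occurred about tenfold below the concentration at which 48 h serum-free growth began to fall."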